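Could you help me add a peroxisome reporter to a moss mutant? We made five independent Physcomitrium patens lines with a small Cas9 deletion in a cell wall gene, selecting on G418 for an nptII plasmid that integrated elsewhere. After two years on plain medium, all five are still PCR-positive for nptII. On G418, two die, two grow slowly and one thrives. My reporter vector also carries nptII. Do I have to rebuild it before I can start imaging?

You may not have to. Your candidates are the two lines that die. PCR detects the marker's DNA, but survival depends on its expression. In Phytophthora sojae, fresh nptII can confer resistance even when a resident copy is fully silent. That evidence is limited and comes from a distant organism, so run a pilot in your moss.

1. Exclude the thriving line and both slow growers. Even slight residual resistance can fill plates with false positives.
2. Retest the candidates at your usual G418 concentration beside wild type and the resistant line, requiring no growth.
3. Require undetectable nptII transcript by RT-PCR, with actin and the resistant line as controls.
4. Regenerate protoplasts without plasmid. They must recover well without drug and yield nothing on G418.
5. Transform a line that passes, keeping the concentration unchanged and repeating that control. Transform wild type too, to show that delivery works.

If the control stays clean, confirm stable reporter insertion and fluorescence in the survivors. Rebuild the vector if background persists or only wild type yields transformants.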